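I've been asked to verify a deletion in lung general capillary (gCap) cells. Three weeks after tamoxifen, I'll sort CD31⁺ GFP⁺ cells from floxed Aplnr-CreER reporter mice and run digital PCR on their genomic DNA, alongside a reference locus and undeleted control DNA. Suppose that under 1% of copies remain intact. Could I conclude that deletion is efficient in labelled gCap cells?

I'd be using a pooled number to describe one cell type, which is risky when the label takes in others. This driver does: roughly 4% of labelled cells in sections are arterial or venous, so my tube will be gCap-enriched and may well contain them. In an expression profile, their transcripts could be mistaken for capillary ones.

Could they fake this result? A minority can supply a signal, but it can't remove intact DNA from the majority. Each cell contributes about equally, too. Even if gCap cells made up only half the tube and owned every surviving copy, under 2% of their copies would be intact.

So the conclusion would hold, and I'm making no claim that deletion is exclusive to capillaries. I'll use the standard CD31⁺ GFP⁺ gate and run the PCR as planned.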